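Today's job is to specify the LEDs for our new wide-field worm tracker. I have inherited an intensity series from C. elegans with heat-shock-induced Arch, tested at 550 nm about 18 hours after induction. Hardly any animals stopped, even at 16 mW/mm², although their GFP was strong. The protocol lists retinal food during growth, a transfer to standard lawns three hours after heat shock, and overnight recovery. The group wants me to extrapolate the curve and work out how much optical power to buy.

Before I price anything, I need to know whether light was the limiting factor. These worms left retinal at hour 3, when Arch had barely begun to act. Free retinal seems to last only about 6 hours or less, and Arch needs about 12 hours from induction for full effect. I should expect this schedule to behave like no retinal at all. Strong GFP is no reassurance, and extrapolating would have me buying power to drive an empty pump.

I will redo the series with late L4s heated at 37°C for 30 minutes, then kept dark at 20°C on bacteria containing 500 µM retinal until testing at 18 hours. Nearly all should stop at around 11–16 mW/mm². The power needed at the plate will be my measured effective intensity multiplied by the illuminated area.

Those figures have little evidence behind them, so I will include never-fed worms and repeat the old schedule, retesting that group after 3 hours back on retinal. If the tracker needs standard lawns, we can transfer at 24 hours, because Arch stays loaded for at least another day.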